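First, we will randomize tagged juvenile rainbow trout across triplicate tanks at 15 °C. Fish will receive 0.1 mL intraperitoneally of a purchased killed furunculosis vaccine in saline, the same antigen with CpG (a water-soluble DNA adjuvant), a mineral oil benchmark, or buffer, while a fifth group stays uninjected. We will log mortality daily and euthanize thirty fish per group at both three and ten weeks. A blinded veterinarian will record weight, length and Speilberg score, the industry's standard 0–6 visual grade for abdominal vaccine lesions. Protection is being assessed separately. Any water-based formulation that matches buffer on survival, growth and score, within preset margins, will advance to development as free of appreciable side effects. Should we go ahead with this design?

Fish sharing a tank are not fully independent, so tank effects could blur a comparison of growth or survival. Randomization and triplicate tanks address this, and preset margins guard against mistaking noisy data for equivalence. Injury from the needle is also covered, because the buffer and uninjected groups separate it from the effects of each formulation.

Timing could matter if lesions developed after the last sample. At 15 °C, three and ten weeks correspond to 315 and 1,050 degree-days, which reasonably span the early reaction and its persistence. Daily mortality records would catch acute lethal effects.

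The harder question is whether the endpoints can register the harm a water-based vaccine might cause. A single 0–6 grade works only if different lesions worsen together. If a formulation without oil produces one kind alone, it could score like buffer, and the oil benchmark would not expose the gap. Weight is ambiguous too, since retained fluid counts as growth.

Identifying the missing lesions takes experimental findings on how the scale performs in trout, beyond anything the design reveals. Speilberg mainly grades adhesions, with pigment entering only at grades 5–6. Yet trout can develop pigment without adhesions after plain killed vaccine, and CpG formulations can cause abdominal fluid despite low scores. Microscopic fibrin deposits also go unrecorded. Evidence on how often these occur is thin.

The trial should proceed only with a wider advancement rule. Grade pigment and adhesions separately from 0 to 3, record distension and fluid, and stain injection-site and organ sections with martius scarlet blue for fibrin. Compare each finding with controls from the same date, since unvaccinated fish can show some of them. Confidence is high that the original endpoints alone cannot establish freedom from side effects.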